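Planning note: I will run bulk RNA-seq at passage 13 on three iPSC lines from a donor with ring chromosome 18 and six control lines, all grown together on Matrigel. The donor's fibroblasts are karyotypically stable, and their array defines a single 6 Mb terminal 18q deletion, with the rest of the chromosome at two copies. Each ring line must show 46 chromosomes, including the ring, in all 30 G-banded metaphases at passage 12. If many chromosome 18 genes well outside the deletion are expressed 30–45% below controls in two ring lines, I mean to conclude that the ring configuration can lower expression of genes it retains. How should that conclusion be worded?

A drop of 30–45% across many genes on one chromosome is close to what we would get if 60–90% of the cells had only one copy. Before crediting ring shape, we have to ask whether those genes are really still present twice in the cultures we sequence.

Outright ring loss is the first candidate, but thirty ring-bearing metaphases out of thirty argue strongly against it, and monosomic cells would hardly take over in a single passage. Replacement of the ring by a duplicated normal homolog is excluded by the same karyotypes, and would restore dosage anyway. Donor background or uneven differentiation could shift expression, though neither should concentrate a large, one-directional change on chromosome 18 in only two of three lines grown together.

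What we have not excluded is a ring that has lost more material. Rings can form dicentrics after sister chromatid exchange, then break and reseal, and reprogramming lets us clone out the product. Such a line would still have 46 chromosomes with a ring in every spread. Banding on a ring is difficult to read, so a further loss of several megabases could pass unnoticed. The array cannot reassure us because it describes the fibroblasts, and their stability need not survive reprogramming. Two affected lines and one unaffected line would fit this explanation well. A contiguous block of reduced expression would not settle it either, since both deletion and spreading silencing could produce one.

We should write: "Two of three ring lines show reduced expression of chromosome 18 genes outside the donor's deletion; additional DNA loss has not been excluded." That loss is a serious, unproven risk, so let's run SNP arrays on all three lines from the passage 13 harvest. Only genes confirmed at two copies should be described as retained and underexpressed, consistent with a ring effect.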